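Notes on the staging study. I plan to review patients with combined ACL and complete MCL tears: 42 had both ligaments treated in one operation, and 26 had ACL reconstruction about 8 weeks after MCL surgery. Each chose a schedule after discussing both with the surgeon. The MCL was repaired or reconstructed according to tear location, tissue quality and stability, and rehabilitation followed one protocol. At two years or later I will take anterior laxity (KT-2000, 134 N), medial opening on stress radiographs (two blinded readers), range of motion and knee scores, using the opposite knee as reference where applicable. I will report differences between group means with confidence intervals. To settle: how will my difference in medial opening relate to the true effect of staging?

Let's write our observed difference as the staging effect plus bias plus sampling error, and size the last two. If side-to-side medial opening has a standard deviation of roughly 1.2 mm, groups of 42 and 26 give us a 95% interval of about ±0.6 mm.

Now, patients chose their schedules, so we could have different mixes of repair and reconstruction. Suppose the reconstruction share differs by 20 percentage points and the procedures differ by 1 mm. We get a bias of 0.2 mm. To create or hide a meaningful 1 to 2 mm effect, we would need nearly separate procedure mixes or a much larger procedure effect. With the same surgical criteria in both groups, that seems unlikely.

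We might also worry about later ACL reconstruction in the staged group, but those eight weeks are part of staging, so we should not adjust them away. Different delays before the first operation could confound us, though mainly through tissue quality and procedure choice, which we have just sized.

So we should expect our difference to approximate the true effect, probably with a few tenths of a millimetre of bias in either direction, smaller than our confidence interval. We can report it as an observational estimate, showing procedure mix and time to first surgery alongside it.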